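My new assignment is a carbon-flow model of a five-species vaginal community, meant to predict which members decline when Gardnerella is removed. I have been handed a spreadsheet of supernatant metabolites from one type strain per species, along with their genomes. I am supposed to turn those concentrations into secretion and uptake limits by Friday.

A model built straight from this sheet could omit Gardnerella's formate supply and wrongly predict that formate consumers lose nothing on its removal. The G. vaginalis type strain, ATCC 14018, has a nonsense mutation in pyruvate formate-lyase and releases no detectable formate, unlike UPII 315-A and related species. Before setting limits, I will compare each profiled strain's pathway genes with those of other isolates, looking for stops, frameshifts and truncations. I will also request blank-subtracted triplicate measurements of UPII 315-A to replace that row, treating its yield as provisional for the species.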